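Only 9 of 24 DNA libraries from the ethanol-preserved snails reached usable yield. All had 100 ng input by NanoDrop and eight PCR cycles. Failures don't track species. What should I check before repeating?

Recheck the inputs with a Qubit dsDNA assay first. NanoDrop also counts RNA and contaminants, so your 100 ng may have been far less. Compare failed and successful extracts for these causes:

- If Qubit readings are low, redo the input by Qubit, or use 10 to 12 cycles where DNA is scarce.
- Mucus polysaccharides can inhibit the enzymes. Suspect them if extracts are viscous, 260/230 is low, or PCR improves after tenfold dilution. Try a bead cleanup, then CTAB re-extraction from foot muscle.
- Degraded DNA gets lost in size selection. If a gel or TapeStation shows short fragments, reduce or skip fragmentation and raise the bead ratio.

If all three look fine, check whether failures follow prep batch or plate position. Retry four failures alongside one success before repeating the rest.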